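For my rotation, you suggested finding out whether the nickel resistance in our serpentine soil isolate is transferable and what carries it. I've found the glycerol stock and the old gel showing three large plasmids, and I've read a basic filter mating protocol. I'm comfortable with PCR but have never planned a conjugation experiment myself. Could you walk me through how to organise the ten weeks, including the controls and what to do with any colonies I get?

Get the selection working first, then mate, then identify what moved.

- In weeks 1 and 2, identify the isolate by 16S and send it for long-read sequencing. Choose a related, nickel-sensitive, rifampicin-resistant recipient, plus a backup of another lineage. Test all three on 0.5 to 10 mM nickel chloride in Tris minimal agar, since rich media and phosphate bind nickel. Pick a concentration that stops only the recipients.
- In weeks 3 to 5, run three independent matings. Mix about 10^8 washed cells of each parent on a filter and leave overnight on nonselective agar at 28 °C. Resuspend and plate neat and diluted on nickel plus 100 µg/ml rifampicin, allowing a week. Include each parent alone to reveal mutants, and a known conjugative donor to check technique. Count parents too, and report transconjugants per donor.
- In weeks 6 and 7, restreak twenty colonies per recipient used twice and freeze them. Use PCR to check for a recipient marker, the nickel genes and each plasmid. Donor mutants are the usual impostors.
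- In weeks 8 to 10, sequence two or three confirmed transconjugants, covering the different PCR patterns, and write up.

If your first mating gives around 10^-7 per donor or less, use both recipients in parallel. Rare transfer can involve plasmid fusions or transposition, and one recipient may hide a route. That doesn't hold everywhere, so check by comparing their PCR patterns.

If nothing appears by week 5, try tenfold more cells and the second recipient, then a mobilising helper plasmid. A detection limit plus the genes' location is still a good rotation result.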